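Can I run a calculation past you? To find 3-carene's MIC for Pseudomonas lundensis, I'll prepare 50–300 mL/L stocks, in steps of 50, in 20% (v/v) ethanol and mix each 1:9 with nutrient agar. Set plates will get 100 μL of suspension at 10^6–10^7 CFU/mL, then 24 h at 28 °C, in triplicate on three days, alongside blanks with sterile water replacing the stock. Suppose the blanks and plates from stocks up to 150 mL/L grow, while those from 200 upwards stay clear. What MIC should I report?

I'll start with the dilution. One part stock plus nine parts agar is tenfold, so the plates contain 5, 10, 15, 20, 25 and 30 mL/L of 3-carene, along with about 2% ethanol. The 100 μL inoculum adds too little volume to matter.

My first concern is that the water blanks contain no ethanol, so they can't show whether the solvent inhibits growth. But the plates at 5 to 15 mL/L contain essentially the same amount of ethanol as the clear ones, and they grow. Ethanol alone therefore can't explain the cutoff. Could it be helping the carene? Possibly a little, but 2% is generally tolerated by pseudomonads, and the contribution would have to move the threshold across a 5 mL/L step to alter the result. A solvent-only plate would be a tidy addition, though it could not test that interaction, and I see no reason to adjust the number.

I also wonder how much carene the cells actually meet, since it is volatile and barely soluble in water. These stocks will be emulsions that need mixing immediately before pipetting, and some carene will escape from warm agar. The dissolved concentration will be far below the amount added, which limits comparisons with other methods. However, agar dilution MICs for oils are conventionally stated as the amount added, and a consistent cutoff over three days would argue against erratic dosing.

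So I would report an MIC of 20 mL/L, which is 2% v/v or roughly 17 g/L, as the nominal concentration in nutrient agar containing about 2% ethanol after 24 h at 28 °C. The 200 mL/L figure describes only the stock. With growth at 15 mL/L, the threshold lies above 15 and at or below 20 mL/L.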